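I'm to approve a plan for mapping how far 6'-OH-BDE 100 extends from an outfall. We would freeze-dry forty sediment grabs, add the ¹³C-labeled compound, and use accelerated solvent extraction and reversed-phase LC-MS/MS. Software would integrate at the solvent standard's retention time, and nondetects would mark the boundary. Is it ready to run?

We're trusting a hot, pressurized step to move a molecule without changing it. Conditions strong enough for one job often do a second, leaving some material in a form nobody is counting. Restoring copper and zinc to the enzyme SOD1, for instance, can also oxidize its cysteines, possibly explaining why it then fails to aggregate.

Anything our extractor alters could miss the integration window. Faint stations would become nondetects, and I'd draw the boundary too close.

This analyte is known to convert. Both native and labeled forms yield an unidentified OH-pentaBDE that elutes slightly earlier, and the extraction enhances this. So I'll amend the plan: compare an extracted matrix spike with a solvent standard, locate both peaks in every injection's labeled channel, and sum parent and product in each channel, standards included, before taking the native-to-labeled ratio.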